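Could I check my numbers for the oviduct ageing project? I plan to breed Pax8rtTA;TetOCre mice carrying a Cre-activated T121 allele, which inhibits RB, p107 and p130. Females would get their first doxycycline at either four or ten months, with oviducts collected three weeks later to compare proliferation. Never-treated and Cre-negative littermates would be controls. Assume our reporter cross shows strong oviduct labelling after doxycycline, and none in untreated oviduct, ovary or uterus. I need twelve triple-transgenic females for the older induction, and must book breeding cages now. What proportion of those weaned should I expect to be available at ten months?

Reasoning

Ordinarily I would expect about nine in ten weaned females to reach ten months. That assumes the triple transgenics are effectively normal until they get doxycycline, so the question is whether T121 stays off throughout the animal.

Your reporter makes premature reproductive tract disease unlikely, but it says nothing about other organs. TetOCre can recombine without doxycycline, and each event is permanent. A rare leak that is harmless with a reporter could matter when the recombined cells gain a growth advantage and have months to expand.

Where would that hurt? The kidney is the obvious site for Pax8rtTA, but it has considerable reserve, and scattered RB family inhibition with intact p53 seems unlikely to destroy it quickly. Thyroid growth is possible, though I would expect that to be slow too. The thymus worries me more. Its epithelium comes from pharyngeal endoderm, and RB family activity in those cells restrains the size of the whole organ. Releasing that brake can produce massive thymic enlargement, compressing the lungs without any need for malignant transformation. A small epithelial leak could therefore kill untreated mice while their oviducts remain unrecombined and their Cre-negative littermates stay healthy.

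I am inferring that leak, so I cannot give you a reliable percentage. Still, my planning expectation is that few, possibly none, will be available at ten months, with thymic overgrowth the likeliest cause. Even the four month group could be affected, and extra breeding would leave you comparing selected survivors.

I would hold off booking the full cohort. First age a small group of untreated triple transgenics, with humane endpoints for laboured breathing and weight loss, and examine the thymus in some at two to three months. If it is normal and the rest stay well through six months, wean about fifteen females of that genotype to obtain twelve.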